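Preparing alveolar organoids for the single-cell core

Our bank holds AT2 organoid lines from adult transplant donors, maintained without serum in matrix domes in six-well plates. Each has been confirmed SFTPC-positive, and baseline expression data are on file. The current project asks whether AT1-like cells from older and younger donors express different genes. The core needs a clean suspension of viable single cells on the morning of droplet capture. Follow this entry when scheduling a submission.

Single-cell profiles come only from cells that survive release from the organoid, so the culture medium shapes both what is captured and how stressed it looks. The familiar AT1 recipe removes Wnt activators and growth factors while inhibiting LATS. Markers rise sharply, but adult organoids can become small, vacuolated and nearly inseparable without damage. AGER can be induced without that removal.

1. Grow the organoids for about ten days to build up material.
2. Add the LATS inhibitor to complete expansion medium, leaving in CHIR99021, all growth factors and the usual inhibitors. This is the decisive choice, as it activates YAP while growth continues. Begin with 10 µM TRULI, a dose borrowed from other protocols.
3. Replace this medium every two to three days for seven days. Darkening, greater density and some sticking to the plastic are expected.
4. Disrupt the domes in about 1 mL of TrypLE per well and place at 37°C.
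5. Every four minutes, pipette and examine, stopping when most cells are single. Reserve thirty minutes, because the two to four that suit untreated organoids may leave clumps.
6. Stop digestion with 10 mL of cold wash medium and centrifuge for five minutes at 400 × g. Repeat the wash if matrix persists.
7. Identify AT1-like cells by markers such as AGER, since AT2 cells will also be captured. Most will resemble an AT2-to-AT1 intermediate.

Rehearse on spare domes before booking, choosing the dose and digestion time that give the most live AGER-positive singlets per dome. Stain intact organoids for AGER and SFTPC alongside, to reveal loss of fragile cells or surface epitopes.

Evidence for improved health is observational, with no measured viability gain. It comes from medium containing heregulin-1 in place of EGF, so pilot any other formulation. Withdrawal is still reasonable for strong marker expression in fixed or lysed samples.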